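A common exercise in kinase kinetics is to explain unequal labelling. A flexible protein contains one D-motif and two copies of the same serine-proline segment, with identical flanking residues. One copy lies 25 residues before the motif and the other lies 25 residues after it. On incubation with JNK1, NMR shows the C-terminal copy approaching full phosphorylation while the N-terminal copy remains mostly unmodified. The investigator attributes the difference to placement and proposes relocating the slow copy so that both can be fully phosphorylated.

Relocate the slow copy as proposed, putting both sites about 13 to 43 residues downstream of the D-motif with their flanks intact.

A positional explanation is unsafe when two downstream JNK1 sites also differ in sequence. Within that range distance has little influence, while flanks and the preference for serine over threonine largely decide the order. Moving a slow segment closer then achieves little.

Here the two segments are identical, so sequence cannot account for the difference. They lie on opposite sides of the motif, and orientation is the main way that position affects JNK1. Upstream sites are strongly suppressed, probably because the chain must double back to reach the active site. The straightforward interpretation therefore stands.

After the move, assign the signals using single alanine mutants and fit each to p(t) = 1 − exp(−kt). Expect broadly similar rates, and allow about 3/k_slow for 95% occupancy of the slower site. The evidence is drawn largely from one scaffold and laboratories do not all agree, so verify that both copies approach completion.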